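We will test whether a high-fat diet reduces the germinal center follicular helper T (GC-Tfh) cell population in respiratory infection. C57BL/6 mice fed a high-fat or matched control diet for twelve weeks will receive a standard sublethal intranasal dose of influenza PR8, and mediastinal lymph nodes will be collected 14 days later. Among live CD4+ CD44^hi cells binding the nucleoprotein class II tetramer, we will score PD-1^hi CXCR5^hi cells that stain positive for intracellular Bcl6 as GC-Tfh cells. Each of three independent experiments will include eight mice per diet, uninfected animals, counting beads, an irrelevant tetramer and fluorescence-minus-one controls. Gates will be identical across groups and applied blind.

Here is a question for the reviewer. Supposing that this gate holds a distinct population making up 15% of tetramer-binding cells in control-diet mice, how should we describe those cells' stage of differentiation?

The main ambiguity in naming these cells is that recently activated CD4 cells and early Tfh precursors can also express PD-1, CXCR5 and some Bcl6, although results differ between labs on how closely these early cells resemble GC-Tfh cells. That overlap matters most in the first several days after priming. By day 14 of PR8 infection, germinal centers should be well established in the mediastinal node, and precursors would be expected mainly at intermediate levels of PD-1 and CXCR5. A distinct population that is high for both and also contains Bcl6 protein fits the mature state.

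The population is unlikely to be a product of sparse events. A reactive node with a few million cells should contain on the order of a few thousand tetramer-binding CD4 cells, so 15% represents several hundred, and probably a hundred or more after staining losses. That is enough to define a cluster, and the proportion is plausible for this response. The irrelevant tetramer and uninfected animals address nonspecific binding, while the fluorescence-minus-one controls guard against spillover being read as Bcl6.

Follicular regulatory T cells share these markers, but they arise largely from thymic regulatory cells and should be a small minority of cells selected for binding a viral peptide. Memory Tfh cells generally lower both PD-1 and Bcl6, so they should mostly fall outside the gate. Neither is likely to change the description of the population. Flow cytometry does not show where each cell sat in the node, but the question concerns differentiation, for which this combination of markers is appropriate.

I am confident that the authors can describe these cells as nucleoprotein-specific GC-Tfh cells, the mature effector stage of Tfh differentiation, as defined by high PD-1 and CXCR5 with Bcl6 expression. They should proceed with the diet comparison as planned.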